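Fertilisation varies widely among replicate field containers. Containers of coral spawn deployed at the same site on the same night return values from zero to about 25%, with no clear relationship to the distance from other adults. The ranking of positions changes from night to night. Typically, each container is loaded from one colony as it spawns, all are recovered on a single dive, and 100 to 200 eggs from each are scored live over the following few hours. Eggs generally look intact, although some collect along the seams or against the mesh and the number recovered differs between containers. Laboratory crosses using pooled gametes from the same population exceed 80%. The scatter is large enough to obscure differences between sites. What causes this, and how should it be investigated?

The likeliest cause is unequal sperm exposure arising from each colony's spawning time. Sperm passes in brief, patchy plumes, so eggs released 15 minutes out of step with their neighbours can miss it at any distance. Because each container holds one colony's spawn, position is also confounded with egg quality and compatibility, both of which pooled laboratory crosses conceal. If your species can self, sperm from the same bundles may also contribute, regardless of distance, and could account for all the fertilisation in low-scoring containers.

Next come the containers. Clogged mesh and trapped air restrict sperm entry, sheltered bundles break up slowly, and fragile embryos are lost at seams, biasing the counts. Live scoring adds further error, because cleavage takes one to two hours to begin and the youngest samples can appear unfertilised.

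I would separate these in one experiment, repeated over two or three nights. Pool promptly washed eggs from several colonies, load equal numbers into five containers, and deploy them simultaneously at one position. Beside them, place duplicate containers from each of four colonies, loaded as usual. Keep a sperm-free sample of the pool to detect fertilisation during handling, and give samples of every batch unrelated sperm at about a million per mL to check viability. Standardise exposure time, rinse into sperm-free water, and fix or photograph everything three to four hours after exposure began. Score blind, counting trapped and missing eggs separately.

For hermaphrodites, also keep sealed bundles from each colony and score them at three and six hours, since the barrier to selfing may weaken as gametes age. Even negative controls cannot exclude selfing, so genotype some container larvae and their candidate parents before attributing low values to outside sperm.

If pooled replicates agree while colonies differ, timing or the colony is responsible, so compare results with spawning times, viability and selfing. If pooled replicates still scatter, particularly with egg recovery, suspect the containers. Compare dye clearance, then try smoother seams and larger mesh panels. If everything tightens, exposure duration or scoring age was probably responsible. Counting alone gives roughly 4 to 16% for 100 eggs at a true 10%.

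Should scatter persist in containers that flush well, treat it as real patchiness. Compare sites using more containers and nights, with colony, night and container as random effects in a binomial model.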